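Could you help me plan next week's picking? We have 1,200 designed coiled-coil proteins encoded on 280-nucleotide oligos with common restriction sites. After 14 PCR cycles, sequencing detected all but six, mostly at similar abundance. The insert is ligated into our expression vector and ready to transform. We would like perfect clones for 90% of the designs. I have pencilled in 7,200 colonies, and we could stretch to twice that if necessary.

Sequence a scrape of your plated transformants, and let that set the pick count. Your PCR data show what is possible if cloning preserves the balance, but you could end up nearer 600 designs. Doubling the picks would then add few, because the missing designs would be scarce or absent on the plates. How often this happens, and why, remains unsettled.

On transformation day, keep recovery brief and aim for independent transformants far beyond your pick, ideally 100,000 or more. Store enough plates for picking, scrape the rest, and sequence the plasmids with as little amplification as possible. Compare them with your amplicons at equal read counts. Dropouts, weak correlation and a higher Gini coefficient signal skew.

Meanwhile, sequence 48 single colonies to estimate u, the pure, readable share, and q, the share of those that are perfect. Using scrape frequencies as p, including zeros, average 1 − (1 − u·p·q)^N over all 1,200 designs.

If an affordable N reaches 90%, pick in batches and track progress. Otherwise, spend your reserve on recloning or resynthesizing the missing subset.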